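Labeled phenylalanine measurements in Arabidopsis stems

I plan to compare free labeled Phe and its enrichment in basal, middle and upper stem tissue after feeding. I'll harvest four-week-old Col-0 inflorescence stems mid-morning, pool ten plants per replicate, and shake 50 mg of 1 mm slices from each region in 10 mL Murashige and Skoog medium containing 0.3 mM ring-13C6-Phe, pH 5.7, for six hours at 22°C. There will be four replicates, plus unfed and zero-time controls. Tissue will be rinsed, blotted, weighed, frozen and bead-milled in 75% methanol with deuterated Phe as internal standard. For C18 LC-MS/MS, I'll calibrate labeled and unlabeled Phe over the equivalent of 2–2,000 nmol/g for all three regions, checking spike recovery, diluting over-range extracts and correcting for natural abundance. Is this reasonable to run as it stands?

Bath feeding works most simply with suspended cells or thin, permeable tissue, where every cell meets much the same solution. An inflorescence stem has a waxy cuticle and becomes more lignified toward the base, so unequal access could masquerade as a regional difference in metabolism. Slicing largely removes that concern. No cell lies more than about half a millimetre from a cut face, and diffusion over that distance should take roughly minutes to an hour, well within the feeding period. Thin slices and shaking also make serious oxygen shortage unlikely.

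Lignifying tissue consumes Phe quickly, which raises the possibility of exhausting the label. However, the bath holds 3 µmol, or 60 µmol per gram of tissue. Even a generous rough consumption of 1 µmol per gram per hour would remove only a tenth. Active uptake could push tissue concentrations above 2,000 nmol/g, but dilution of over-range extracts is already planned. The deuterated standard and spike recoveries address differences in ion suppression between green upper tissue and woody basal tissue.

Medium retained in cut cells and vessels could inflate enrichment. As a rough guide, one microlitre left on a sample would contribute 6 nmol/g. Rinsing and blotting should keep this small beside six hours of uptake, and the zero-time controls indicate how much adheres on contact. Wounding may also induce phenylalanine ammonia-lyase and alter the free pool. That would matter for estimating flux in intact plants, but the stated aim is to compare labeled Phe and enrichment after feeding, and all regions are cut alike. Measuring both isotopic forms will show whether lower enrichment reflects less label or more unlabeled Phe.

None of these risks seems large enough to undermine the comparison, so the experiment can go ahead as planned. Confidence is fairly high that it will give a sound measure of free labeled Phe and its enrichment in slices from the three regions.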